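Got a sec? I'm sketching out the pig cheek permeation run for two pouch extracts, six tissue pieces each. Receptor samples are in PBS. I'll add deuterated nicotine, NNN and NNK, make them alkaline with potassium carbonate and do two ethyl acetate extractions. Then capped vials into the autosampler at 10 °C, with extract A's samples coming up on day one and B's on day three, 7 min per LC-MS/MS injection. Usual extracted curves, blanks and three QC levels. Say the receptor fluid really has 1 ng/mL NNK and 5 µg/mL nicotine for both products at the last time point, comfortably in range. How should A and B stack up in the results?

If you got a false difference despite good QCs, I'd look first at B's extra two days in the autosampler, because QCs injected early wouldn't see that wait. But your deuterated standards go in before extraction. Evaporation, adsorption, degradation and source drift should affect each analyte and its standard almost equally, preserving the ratio. To bias B, you'd need selective loss of one, or enough loss of both to make the peaks unreliable. Neither is likely for these compounds in capped vials at 10 °C, particularly away from light, and the usual ring or methyl labels don't readily exchange.

Making new NNK would escape that correction, and with nicotine in 5,000-fold excess, very little conversion would matter. However, that needs a nitrosating agent and is slow even in acid. Your alkaline extraction leaves most nitrite in the aqueous layer, so cold extracts are a poor setting for it.

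A and B should come out essentially the same, at about 1 ng/mL NNK and 5 µg/mL nicotine, within ordinary assay scatter of roughly 10–15%. I wouldn't expect B to read systematically lower. Spread your QCs through the sequence so that day three is covered, and run it as planned.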